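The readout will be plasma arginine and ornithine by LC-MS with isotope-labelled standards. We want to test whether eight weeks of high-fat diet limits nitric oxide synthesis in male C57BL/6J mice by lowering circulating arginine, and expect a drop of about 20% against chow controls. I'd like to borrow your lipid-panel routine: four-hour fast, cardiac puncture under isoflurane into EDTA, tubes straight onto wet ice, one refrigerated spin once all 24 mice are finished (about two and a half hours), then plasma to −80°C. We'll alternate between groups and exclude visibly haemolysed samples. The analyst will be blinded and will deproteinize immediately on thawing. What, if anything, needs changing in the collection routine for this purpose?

I need the arginine in the vial to reflect what was circulating, so I'll start at the mouse. Fasting and isoflurane may shift amino acids, but both groups get the same treatment, and alternating balances the drift in fasting time.

Next the blood sits on ice for up to two and a half hours. Lipids tolerate that, but arginine can enter cells or be converted to ornithine by arginase. Excluding haemolysed samples removes gross red-cell leakage, though it misses enzyme already in the plasma. Liver is rich in arginase, and a fatty, stressed liver may release more of it. The high-fat tubes could therefore lose arginine faster while looking perfectly clear, and alternating would only equalize the waiting time.

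Do EDTA and ice dispose of this? Arginase holds its manganese tightly enough that I can't count on EDTA to stop it, and cold only slows it. With arginine near 100 µM and an average wait of 75 minutes, an extra loss of about 0.3 µM per minute would produce the entire expected 20% drop. The true rate is unmeasured, and even a third of that would distort the result.

Could I recognize the artefact afterwards? Arginine would fall and ornithine rise, just as they would with greater arginase activity in the living mouse. Labelled standards added at extraction can't correct earlier losses. Freezing and immediate deproteinization on thawing protect the later steps, but by then the conversion would have happened.

So the wait has to go, since it could create the very result being predicted. I'll keep the fast, anaesthesia, EDTA and alternation, but spin each tube cold within about five minutes of its draw. I'll then immediately deproteinize a measured plasma aliquot with the labelled standards and store that extract at −80°C.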